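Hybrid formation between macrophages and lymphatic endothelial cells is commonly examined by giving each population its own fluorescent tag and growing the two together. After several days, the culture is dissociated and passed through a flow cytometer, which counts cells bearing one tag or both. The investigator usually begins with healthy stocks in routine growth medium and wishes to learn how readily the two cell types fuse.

An experiment run entirely in growth medium will make capable cells appear almost unable to fuse. With 10% serum, double-positive cells seldom exceed one in fifty endothelial cells. After five days without it, expect roughly three in ten with RAW264.7 macrophages, or one in ten with differentiated marrow cells.

Serum is therefore reserved for attachment. Seed 20,000 RAW264.7 cells and 50,000 endothelial cells per well of a 12-well plate in DMEM with 5% serum. The next day, give three washes of calcium- and magnesium-free DPBS and substitute low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free albumin. Withhold serum and endothelial growth factors for five days, retaining a 10% serum control. Express live, single, double-positive cells as a percentage of all live singlets with the endothelial tag.

Phagocytosis also produces two-color cells, so monitor death in starved monocultures and verify multinucleated cells with mixed cytoplasm by microscopy. The procedure rests on mouse myeloid cells and a single rat endothelial line, and other pairings need a pilot. It reveals capacity under stress and gives no estimate of frequency in tissue.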